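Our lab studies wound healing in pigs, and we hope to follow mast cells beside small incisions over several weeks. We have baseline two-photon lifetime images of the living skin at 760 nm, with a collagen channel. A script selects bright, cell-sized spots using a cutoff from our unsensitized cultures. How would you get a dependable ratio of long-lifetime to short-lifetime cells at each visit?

Each entry in your dataset comes from a cell that emitted enough photons to clear the cutoff and support a fit. Your ratio therefore reflects visibility as well as abundance. Although long-lifetime mast cells outshine the others in unsensitized cultures, they give only about 40% as much light as short-lifetime cells in living human dermis. Pig skin and healing tissue need their own calibration.

First, inspect collagen gaps near capillaries by eye, adding faint, round, granular cells. Check shape carefully, because macrophages can have similar lifetimes. Fit two exponentials and group cells by amplitude-weighted mean lifetime, trying above 1,000 ps and below 800 ps initially.

Next, compare the groups at equal depth, binning and safe power. Let the dimmer one set both the cutoff and the exposure, which is pilot time × required photons / pilot photons. If it supplies half the photons needed, double the time.

At each visit, rescan a few fields for longer with a reduced cutoff. An increased long-lifetime share means that the routine settings are dropping cells.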